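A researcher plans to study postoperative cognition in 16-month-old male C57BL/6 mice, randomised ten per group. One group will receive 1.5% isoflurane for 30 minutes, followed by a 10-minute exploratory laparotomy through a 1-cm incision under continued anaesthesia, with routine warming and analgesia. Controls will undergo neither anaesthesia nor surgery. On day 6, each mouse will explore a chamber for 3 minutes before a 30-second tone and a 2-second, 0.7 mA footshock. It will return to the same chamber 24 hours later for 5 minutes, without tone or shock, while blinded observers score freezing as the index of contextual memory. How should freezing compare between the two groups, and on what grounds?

I'll follow the memory from its formation to the freezing score. On day 6, each mouse must explore the chamber, build a representation of it and link that to the shock. Three minutes is ample for this, and 0.7 mA is a clear stimulus. Could the operated mice feel the shock less? Routine perioperative analgesia should have worn off by then, so a large sensory difference seems unlikely. Some learning will attach to the tone instead of the chamber, but both groups receive the same pairing, and enough contextual fear should remain to measure.

Next, the association has to be consolidated and retrieved a day later, which depends heavily on the hippocampus. This is where I expect the loss. Abdominal surgery triggers inflammatory signalling that can activate microglia and impair hippocampal plasticity, and older mice tend to have a stronger, longer response. At 16 months, an effect lasting a week is plausible, although the operation is mild enough that it may be modest. Because training follows surgery, any deficit concerns new learning or its retention.

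Finally, memory has to become immobility, and here I wonder whether a sore or lethargic mouse could be scored as freezing. By day 7, the isoflurane is long gone and movement after a 1-cm incision should be largely normal. Residual lethargy would also raise apparent freezing, hiding a deficit instead of creating one. A false deficit would require appreciable hyperactivity, which I have little reason to expect. Activity during the three minutes before the tone provides a direct check.

I therefore expect the anaesthesia and surgery group to freeze less than controls, reflecting weaker hippocampus-dependent contextual fear memory, most plausibly through postoperative neuroinflammation. Lingering motor effects are unlikely to change that reading. The difference would belong to anaesthesia and surgery together, since this design neither separates them nor measures the inflammation itself.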